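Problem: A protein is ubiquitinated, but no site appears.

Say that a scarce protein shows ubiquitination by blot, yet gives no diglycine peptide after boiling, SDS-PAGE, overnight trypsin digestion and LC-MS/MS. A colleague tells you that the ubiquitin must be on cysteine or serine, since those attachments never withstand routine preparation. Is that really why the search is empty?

That explanation is only possible, and "never" is wrong. Abundant E2 conjugates give identifiable diglycine on cysteine or serine after five minutes of boiling and in-gel digestion. Serine esters do lose ubiquitin after ten minutes at 95 °C or overnight at pH 8 and 37 °C, but an empty search identifies neither the linkage nor the cause.

Prepare fresh material in room-temperature SDS without thiols, which cleave thioesters. Alongside it, process ubiquitin-charged UbcH5c and its C85S mutant as cysteine-linked and serine-linked standards. Blot boiled and unheated portions of each to see whether heat weakens the conjugates. Then digest the standards and unheated sample, without iodoacetamide, and search for +114.0429 Da on lysine, cysteine, serine and threonine. Include triply and quadruply charged peptides.

If the standards fail, repair the preparation. If they work and your site stays missing, loss is still possible, so compare a three-hour Arg-C Ultra and Lys-C digest at pH 5 and 37 °C to learn whether it helps. Report the linkage as unresolved until fragment spectra identify it.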